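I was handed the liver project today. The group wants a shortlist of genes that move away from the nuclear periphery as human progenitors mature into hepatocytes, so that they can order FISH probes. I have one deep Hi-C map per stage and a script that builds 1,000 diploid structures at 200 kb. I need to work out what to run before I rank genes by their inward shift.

These maps pool ligations from many nuclei, each with different chromosome neighbors, so the information about placement is spread over a multitude of faint interchromosomal pairs. If I trim at 0.008, I lose enough of them that my ranking could reflect misplaced chromosomes. For both maps I will therefore step the interchromosomal cutoff down to roughly 0.002, refitting to convergence as I go. Being needed in just two or three structures is no reason to exclude a contact. That number has only simulated backing, so I will test a few probes before ordering the rest.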